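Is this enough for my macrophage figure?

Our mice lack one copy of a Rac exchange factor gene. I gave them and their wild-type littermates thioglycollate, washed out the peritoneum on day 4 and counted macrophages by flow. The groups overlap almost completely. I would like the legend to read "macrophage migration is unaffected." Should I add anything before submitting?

Most people would add mice to tighten the error bars, but even perfectly measured, equal counts can conceal poor motility. At steady state, halving both entry and the per-cell exit rate leaves the total unchanged. Nobody knows how often that happens, so check your line in two ways.

First, provoke departure. Four days after thioglycollate, randomly give each genotype either 1.25 µg LPS in 250 µL or PBS intraperitoneally, and lavage after four hours. Obtain absolute live F4/80-positive counts without eosinophils. Wild-type numbers must clearly drop, so pilot your LPS. Fit log(count) ~ genotype * treatment. The exponentiated interaction, Q, is the heterozygote LPS/PBS ratio divided by the wild-type ratio, and it exceeds 1 when heterozygous cells are retained more.

Second, however that turns out, run an 18-hour transwell on macrophages that never saw LPS, using 5 µm pores with or without 10 ng/mL MCP-1 underneath. Don't normalize away baseline differences.

Keep your legend only if both assays' confidence intervals lie inside predefined equivalence margins.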